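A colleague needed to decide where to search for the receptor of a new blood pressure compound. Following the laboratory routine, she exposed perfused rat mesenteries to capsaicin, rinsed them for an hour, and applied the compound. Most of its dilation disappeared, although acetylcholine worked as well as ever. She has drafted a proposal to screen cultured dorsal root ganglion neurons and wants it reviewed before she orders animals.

The screen may target the wrong cells. By releasing calcitonin gene-related peptide, capsaicin also suppresses endothelial nitric oxide (NO), and substitute prostanoids let acetylcholine pass her check anyway. A purely endothelial compound could give these traces.

Before ordering, she should compare capsaicin and vehicle beds at equal tone, both under 10 µM indomethacin and 100 µM nitro-L-arginine (45 minutes or longer). If capsaicin still reduces dilation, neurons are worth pursuing. Otherwise, the response is merely "capsaicin-sensitive", and she needs evidence from denervated beds before choosing a cell type.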